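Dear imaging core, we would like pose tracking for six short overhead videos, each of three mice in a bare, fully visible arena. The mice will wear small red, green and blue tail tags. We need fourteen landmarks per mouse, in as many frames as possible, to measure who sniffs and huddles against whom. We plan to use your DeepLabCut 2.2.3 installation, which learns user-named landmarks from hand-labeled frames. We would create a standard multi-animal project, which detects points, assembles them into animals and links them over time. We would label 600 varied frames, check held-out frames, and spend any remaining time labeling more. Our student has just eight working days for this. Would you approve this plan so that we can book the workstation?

Thank you for the details. Your final measurement is a count of frames in which one named mouse's nose or body lies against another's. For a frame to count, the points must be detected, grouped into the right bodies and linked to the right identities.

Detection should be manageable, since the arena is bare and fully visible, and 600 varied frames is a reasonable training set for six short videos. Grouping and linking are more vulnerable. When mice touch, correctly detected points can be discarded or joined to the wrong body, and an identity swap can persist after they separate. You could therefore have excellent held-out landmark accuracy while losing the very encounters you want. More labeling may do little for those later steps, and repairing tracks could consume your eight days.

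Your tags offer a way around this, because the mice are distinguishable within a single frame. I know that DeepLabCut's single-animal mode does not require its landmarks to belong to one body. You can define 42, such as red nose, green nose and blue nose, and obtain a position and confidence for each in every frame, without assembly or linking. An error then has no mechanism for carrying forward.

The strongest objection is that a small tail tag lies far from the nose, so the network may confuse heads in a huddle. That is a real risk, although it sees a wide area around each point and only has to learn these six videos. I am moderately confident that this route will give you more usable contact frames.

Please book the workstation, but use a single-animal project with 42 color-specific landmarks, drawing training frames from all six videos. Train on the first 150 or so by day three, then watch labeled, held-out clips of sniffing and huddling, counting frames with missing points or the wrong mouse. Let those failures determine which frames your student labels in the remaining days.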